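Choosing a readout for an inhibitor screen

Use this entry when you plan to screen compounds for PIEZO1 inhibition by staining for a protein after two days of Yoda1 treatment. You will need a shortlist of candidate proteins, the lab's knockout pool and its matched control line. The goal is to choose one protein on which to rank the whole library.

1. Measure every candidate at two days in both lines, with Yoda1 and vehicle. Calcium cannot substitute: pooled MDA-MB-468 knockouts lose that response, yet their late vimentin and E-cadherin changes only partly reverse.
2. Count only what knockout removes as PIEZO1-dependent. Slow effects often disappear, but labs' results differ, so use your own measurements.
3. Try validated null clones before labelling anything left over off-target, because pools can retain working alleles. Persistence in those clones shows independence.
4. Build the screen on a protein whose response demonstrably needs the channel.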